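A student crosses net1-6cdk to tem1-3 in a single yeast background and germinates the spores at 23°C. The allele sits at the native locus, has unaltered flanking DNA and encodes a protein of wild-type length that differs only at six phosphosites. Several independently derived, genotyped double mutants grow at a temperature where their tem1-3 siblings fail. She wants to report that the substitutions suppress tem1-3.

Question 1. When can a cross like this give the wrong direction for an interaction?

It can do so when the allele also carries an epitope tag. On limited evidence, net1-6cdk-TEV-9Myc worsens mitotic exit mutants that the untagged allele suppresses. A tagged allele should be rebuilt with only its substitutions, since a tagged wild type cannot exclude effects requiring both changes.

Question 2. Does she need to rebuild her strain?

She does not. Her protein has its normal length and differs only at the intended sites, so there is no tag. Her independent doubles and temperature-sensitive siblings provide the usual comparison, and she can report suppression.

Question 3. How should she present and interpret the result?

She should show tenfold dilutions of the doubles beside wild-type and single-mutant siblings, at temperatures below and above the tem1-3 growth limit. She can conclude that the substitutions improve growth of tem1-3. This does not prove that early Cdc14 release inhibits exit, because the substitutions may do other things. Claims about exit timing would require synchronized cells.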